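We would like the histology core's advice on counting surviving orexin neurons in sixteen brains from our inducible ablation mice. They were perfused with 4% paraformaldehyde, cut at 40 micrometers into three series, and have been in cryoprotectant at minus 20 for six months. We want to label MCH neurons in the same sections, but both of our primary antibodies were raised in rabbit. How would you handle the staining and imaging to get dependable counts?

I'd replace one primary, since a goat or mouse anti-orexin-A paired with your rabbit anti-MCH is the simplest route to dependable counts. Six months in cryoprotectant should be fine for both peptides.

Pilot on spare tissue, including an unablated control. Wash free-floating sections six times for ten minutes in PBS, then block for an hour in 5% donkey serum with 0.3% Triton. Incubate in primaries for 24 to 48 hours at 4°C, titrating from about 1:1,000, then in cross-adsorbed donkey secondaries at 1:500 for two hours. Put orexin in far red, where autofluorescent debris is less troublesome.

If you must keep both rabbit antibodies, detect highly diluted anti-orexin with tyramide first, strip or block with anti-rabbit Fab, then stain MCH. Include a control omitting the second primary. The populations are distinct, so double-labeled somata flag cross-reaction. Staining adjacent series separately is safer if sharing sections is negotiable.

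Stain one full series per brain, balancing groups across batches. Collect tiled 20x confocal stacks at about 2 micrometer steps through the entire orexin field, with fixed settings, and check that labeling reaches the middle of the section.

Count blind, accepting only somata with a DAPI nucleus. Count sparse survivors exhaustively, multiply by three and apply an Abercrombie correction, or use an optical fractionator throughout. Preserved MCH counts support both staining quality and ablation specificity.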